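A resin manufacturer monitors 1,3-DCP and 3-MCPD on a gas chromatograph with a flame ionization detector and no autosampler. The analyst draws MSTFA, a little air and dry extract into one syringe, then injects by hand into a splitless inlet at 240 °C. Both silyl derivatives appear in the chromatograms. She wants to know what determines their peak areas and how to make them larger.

A derivative peak counts only molecules that both react and reach the column. Response is therefore proportional to fraction reacted times fraction transferred. Heat aids transfer, but MSTFA boils near 130 °C and probably leaves a hot liner before reacting fully. Excessive cold hurts both fractions, so their product peaks in between. Set the inlet near 100 °C, expecting under half the fully derivatized response. With a programmable inlet, ramping from 60 to 250 °C at 2 °C/s, with 120 seconds splitless, gives more. Laboratories report mixed results, so verify by comparing areas across temperatures.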